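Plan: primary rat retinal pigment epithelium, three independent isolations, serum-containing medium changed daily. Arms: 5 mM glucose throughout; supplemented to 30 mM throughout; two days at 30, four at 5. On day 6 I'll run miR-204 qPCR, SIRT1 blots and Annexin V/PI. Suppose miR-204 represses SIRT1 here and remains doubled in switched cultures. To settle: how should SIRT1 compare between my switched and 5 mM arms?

A microRNA guides Argonaute to its target transcripts, reducing their translation and promoting their decay. Repression continues as long as the microRNA stays elevated, whether or not the original stimulus is still present. SIRT1 protein turns over on a scale of roughly hours to a day, so four days after the switch its level should reflect the cells' current regulation, including the doubled miR-204.

Could osmolarity change that expectation? The extra 25 mM glucose adds about 25 mOsm/L, roughly 8% of the medium's total. That is a mild load, and by day 6 the switched and control arms will have spent four days in identical medium, changed daily. Even if osmolarity helped trigger the rise in miR-204, the microRNA would repress SIRT1 just the same. A mannitol arm would address what initiated the rise, but this prediction doesn't depend on that.

SIRT1 should therefore be lower in the switched cultures than in those kept at 5 mM. If miR-204 is similarly elevated in the continuous 30 mM arm, SIRT1 may stay near that arm's level. I expect a partial reduction, since doubling a microRNA need not halve its target.

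I'll run all three arms from each isolation on the same blot, normalise to total protein and compare within isolations. The expected pattern is high miR-204 with reduced SIRT1, persisting despite four days back in normal glucose.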